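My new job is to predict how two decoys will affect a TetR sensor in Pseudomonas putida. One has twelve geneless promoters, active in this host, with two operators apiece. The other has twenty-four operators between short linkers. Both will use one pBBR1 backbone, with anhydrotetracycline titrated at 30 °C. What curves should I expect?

The totals match, but the sites have different neighbours. A protein may hold on less well where polymerase keeps starting transcripts, gene or no gene. That is only a proposed mechanism, yet it makes me wary of predicting from arithmetic. If I drew overlapping curves, I could be underestimating the linker array and would choose doses too high for it.

In E. coli, bare operators outcompete equally many promoter-bound operators for TetR. For this host I can only suspect the same, so my provisional forecast is more leak, less fold induction and a lower midpoint with the linker array. I'll titrate both beside the empty backbone, include extra low doses, and confirm that plasmid copy numbers match. If the curves separate, I'll build a length series of each and find which counts give equal effects.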